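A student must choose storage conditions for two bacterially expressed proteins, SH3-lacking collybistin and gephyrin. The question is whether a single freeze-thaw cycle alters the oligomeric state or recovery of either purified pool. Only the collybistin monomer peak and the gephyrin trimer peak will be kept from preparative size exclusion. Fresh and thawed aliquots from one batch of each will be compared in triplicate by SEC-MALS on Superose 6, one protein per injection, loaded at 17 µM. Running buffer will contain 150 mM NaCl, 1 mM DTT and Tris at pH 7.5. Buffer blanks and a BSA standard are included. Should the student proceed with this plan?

Keeping only the collybistin monomer and the gephyrin trimer gives each comparison a defined starting point. Discarding the other preparative peaks would be a problem if the aim were to describe everything the bacteria produce, but these pools are the material that will be stored. If either re-equilibrates into larger species without freezing, the fresh aliquot will show that, and the effect of thawing can be read against it. Binding between the two proteins cannot confuse the masses because they are injected separately.

The concentration and column also suit the job. At 17 µM in subunits, collybistin of roughly 50 kDa is a little under 1 mg/mL and gephyrin is around 1.4 mg/mL, enough for useful light scattering at ordinary injection volumes. Superose 6 covers both proteins and leaves room for larger gephyrin assemblies. It is less sharp at separating a collybistin monomer from a dimer, but appreciable dimer would still raise the measured mass on the leading side of the peak. Gephyrin's extended shape does not mislead MALS, which measures mass independently of elution position. The buffer provides reasonable ionic strength and a reductant, while the blanks and BSA cover baseline and detector performance.

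Freezing could produce aggregates that never reach the detector, leaving a normal-looking peak behind. Since recovery is also being compared, that loss would appear as a smaller integrated peak from the same nominal load. Weak associations might fall apart on dilution in the column, so the conclusion applies to changes that persist through chromatography, which are the main concern for storage. Tris shifts in pH on cooling, but any resulting damage is part of the treatment being tested. One batch limits how far the result generalizes, although it also keeps preparation differences out of the comparison, and triplicates show how large a change must be to exceed run-to-run scatter.

The student should proceed with the plan as written.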